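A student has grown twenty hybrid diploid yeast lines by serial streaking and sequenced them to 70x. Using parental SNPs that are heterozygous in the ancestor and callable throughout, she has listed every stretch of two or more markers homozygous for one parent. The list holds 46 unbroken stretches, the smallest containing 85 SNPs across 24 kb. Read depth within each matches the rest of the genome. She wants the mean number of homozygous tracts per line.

Count all 46 stretches and divide by twenty, giving 2.3 tracts per line. The justification follows from how reads become genotypes.

At a heterozygous site, reads sample both homologs. A homozygous call arises when one allele has really been lost, or when sampling or alignment hides it. A sequenced fragment covers a few hundred bases, so one local error can affect two or three neighboring markers. With tens of thousands of markers and few real events, such errors can contribute substantially to the shortest runs. That is why runs below about ten SNPs ordinarily need confirmation, for example from the four spores of a tetrad.

Here, however, the smallest stretch has 85 SNPs over 24 kb. It is supported by many separate sets of fragments, all of which would have to err toward the same parent. Local miscalling cannot plausibly do that, and normal depth argues against deletion or chromosome loss.

Every cutoff from two to 85 therefore returns the same list, and calibrating one would change nothing. The ordinary mean stands as a count of tracts, each of which may reflect more than one repair event.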